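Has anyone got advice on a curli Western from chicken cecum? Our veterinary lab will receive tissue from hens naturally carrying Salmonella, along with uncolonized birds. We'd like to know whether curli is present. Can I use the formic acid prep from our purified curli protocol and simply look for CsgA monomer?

That risks false negatives. In colon from Salmonella Typhimurium-infected mice, anti-curli signal stays in the well after a single treatment that gets bands from purified fibers. Start with three rounds of 90% formic acid (use a hood), freezing and lyophilization, and blot the wells, with uncolonized cecum alongside.

The mouse behavior may or may not carry over to hens. To check, divide one powder expected to contain curli equally and run one-round and three-round extracts together. If three gives stronger subunit bands, one is under-detecting. Either way, call birds without bands "CsgA not detected."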